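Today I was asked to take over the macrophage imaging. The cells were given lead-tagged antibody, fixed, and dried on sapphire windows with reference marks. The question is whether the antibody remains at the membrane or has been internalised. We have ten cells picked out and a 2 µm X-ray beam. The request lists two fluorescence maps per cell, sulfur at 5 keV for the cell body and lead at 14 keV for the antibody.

The decision that matters is the order, and lead has to go first. A fixed, dried cell can still shrink while being scanned at 5 keV. If I followed the request as listed, membrane antibody could retreat inside the recorded outline and pass for internalised antibody. The reference marks would line up perfectly, since they only reveal drift.

Dose is a plausible cause. In a thin sample it scales as fluence × energy × mass energy-absorption coefficient, making it around tenfold greater at 5 keV than at 15 keV for the same fluence. Still, the evidence is qualitative and labs disagree, so I will build in my own check.

1. I will photograph all ten cells before they see the beam, and use spare cells for focus and dwell tests.
2. I will confirm that 14 keV gives a good lead peak, as I want the lowest energy that does.
3. I will record all ten lead maps, with full spectra, before lowering the energy. If native elements already show the outlines, I can drop the second scan.
4. I will map sulfur last, at the minimum dwell that gives a clear border, because the cell may contract even as I outline it.
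5. I will rephotograph each cell, compare its length and width, and inspect for distortion along the slow axis.
6. I will fit the spectra, register on the marks, and compare the border with zinc from the first scan. A mismatch beyond about 2 µm means lowering the dose or taking the border from the first scan or the starting photograph.
7. I will deal with Pb Mα at 2.35 keV overlapping S Kα at 2.31 keV. Corrected sulfur is apparent sulfur minus k × Pb Lα, with k calibrated on a sulfur-free lead standard. That holds only where the maps align, so otherwise I will use phosphorus.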